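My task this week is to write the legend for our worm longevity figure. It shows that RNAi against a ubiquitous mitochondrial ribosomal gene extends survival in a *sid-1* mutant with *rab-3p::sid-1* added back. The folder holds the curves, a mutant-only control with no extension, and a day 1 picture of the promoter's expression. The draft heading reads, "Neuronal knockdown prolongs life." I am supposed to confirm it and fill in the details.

I cannot confirm that heading from a day 1 picture. By about day 5, *rab-3* constructs can also express in the intestine, so the extension could originate in neurons, gut or both. The mutant-only control is blind to this because it has no transgene to leak. Constructs may differ, so I will measure fluorescent reporter silencing in both tissues of our strain on days 5 and 10, and test intestine-only knockdown for the same extension. Meanwhile, the heading becomes "Knockdown in transgene-expressing cells prolongs life," with the aging gut named as a candidate.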